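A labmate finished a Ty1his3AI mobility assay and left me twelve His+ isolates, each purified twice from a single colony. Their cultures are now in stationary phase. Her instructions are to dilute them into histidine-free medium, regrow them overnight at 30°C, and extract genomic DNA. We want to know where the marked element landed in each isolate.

Does the overnight growth matter? It would if I were measuring the His+ share of a mixed population. That share falls with doublings during regrowth, and stationary harvests can lower apparent rates severalfold, so rate measurements need direct plating in mid-exponential phase after matched doublings.

These are purified His+ clones growing under selection, though. There is no unmarked majority to overtake them, and extra doublings will not change where the original insertion sits. I will grow them overnight as instructed, extract the DNA, and map the junctions as usual.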